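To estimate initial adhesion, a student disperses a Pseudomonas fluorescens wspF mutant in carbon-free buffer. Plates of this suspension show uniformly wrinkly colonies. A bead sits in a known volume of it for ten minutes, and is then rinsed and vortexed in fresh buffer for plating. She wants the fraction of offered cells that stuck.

Counts of wrinkly strains need splitting by colony type when growth, such as a shaken overnight followed by a day with beads, lets smooth variants spread. Here the input is wrinkly, and ten minutes without food allows no such takeover. The standard calculation applies.

Suppose the bead releases N colony-forming units into volume V. Their concentration is N / V. Diluting by a factor D and spreading volume v gives an expected colony count C = Nv / (VD). Rearranging gives N = CDV / v.

By the same reasoning, an input plate with C₀ colonies, dilution factor D₀ and plated volume v₀ implies that the exposure volume V₀ contained N₀ = C₀D₀V₀ / v₀ units. Because cells have not appreciably multiplied, everything recovered was among those offered, and the adhering fraction is N / N₀.

She should count all colonies on plates bearing about 30 to 300, calculate this ratio, and report its mean and spread across independently prepared suspensions. As with any plate count, the result describes viable units recovered by the procedure.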